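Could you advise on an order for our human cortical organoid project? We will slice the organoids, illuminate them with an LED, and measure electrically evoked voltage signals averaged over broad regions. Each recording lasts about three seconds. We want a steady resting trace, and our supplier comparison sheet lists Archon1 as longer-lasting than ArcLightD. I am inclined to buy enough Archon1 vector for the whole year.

Buy small amounts of both first. Archon1's longevity in laser-illuminated single cells cannot tell you how steady an LED-lit tissue average will be, where excitation is weak and background light counts too. It may prove the dimmer option and sag several percent per recording, more than ArcLightD. That expectation is tentative, especially for organoids. Image each at your planned settings for three seconds with no stimulus. From the raw traces, calculate 100 × (F_start − F_end) / F_start, and note resting brightness and counts lost. Base the steadiness ranking on those measurements.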